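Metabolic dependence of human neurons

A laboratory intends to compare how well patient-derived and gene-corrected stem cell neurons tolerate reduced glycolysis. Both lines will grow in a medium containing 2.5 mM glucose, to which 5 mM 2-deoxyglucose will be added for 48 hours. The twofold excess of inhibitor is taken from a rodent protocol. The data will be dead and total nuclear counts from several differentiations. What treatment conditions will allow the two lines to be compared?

A hasty reading would attribute any deaths to a special sensitivity of human neurons, on the assumption that the borrowed ratio is harmless. Yet in sparse mouse hippocampal cultures, 10 mM glucose with 20 mM 2-deoxyglucose leaves survival at control levels, while progressively weaker mixtures at that ratio kill more. Tolerance of low glucose alone does not predict safety. The trend rests on limited evidence, and neither it nor the tolerance of 10/20 mM is established in human neurons.

Begin with 10/20 mM in both lines, and run 2.5/5 mM beside it. Include normal medium and, for each mixture, a control with equal glucose and mannitol replacing the inhibitor. Divide propidium iodide-positive nuclei by Hoechst-positive nuclei at 48 and 96 hours across differentiations. If a mannitol control shows excess death, correct the medium first. In each mixture, look for lower NADH/NAD+ than in its control at two hours, an indirect sign of inhibition.

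Compare the lines at identical absolute concentrations, using a mixture that inhibits glycolysis in both and leaves the corrected line's survival at control levels.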